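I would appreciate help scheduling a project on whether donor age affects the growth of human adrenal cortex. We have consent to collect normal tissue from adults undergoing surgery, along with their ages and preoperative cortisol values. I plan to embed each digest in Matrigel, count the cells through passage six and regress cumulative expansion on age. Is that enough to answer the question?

That regression could mistake culture losses for poor donor growth. In Matrigel, adult adrenocortical cells tend to adhere and spread, and most fail to carry through passaging. Let every donor's cells self-assemble in matrix-free medium instead, at about 30,000 per well of a low-adhesion 24-well plate. Record the ratio of recovered to seeded cells at each split, multiply the ratios through passage three and relate that product to age. Later passages add little expansion. Only one laboratory's experience underlies this advice, so confirm recovery with your first specimen.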